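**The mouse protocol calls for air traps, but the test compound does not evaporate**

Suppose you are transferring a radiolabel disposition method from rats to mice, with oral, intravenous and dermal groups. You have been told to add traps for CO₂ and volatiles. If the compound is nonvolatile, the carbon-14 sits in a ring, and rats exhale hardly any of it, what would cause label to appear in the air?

**Cause.** Metabolism can turn a nonvolatile compound into volatile products, including CO₂, and it differs between species. The exact reason for the gap between mice and rats is unsettled. One possibility is that mice open and oxidize the labelled ring more readily.

The gap itself is established for single doses of ring-labelled dithiobisbenzanilide. B6C3F1/N mice exhale a few percent of an oral or intravenous dose as CO₂, roughly five to ten times as much as rats. Without traps, that label is missing from both recovery and summed absorption. For another compound or strain, regard the amount as unknown until you measure it.

After dermal dosing, impurities or breakdown on the skin could also supply trapped label, and counting that portion would overstate absorption. Traps improve recovery whichever source is responsible.

**Remedy.**

1. Place one mouse in each glass metabolism chamber, with a steel mesh guard over any dermal site.
2. Route the outgoing air through two isopropanol traps to retain organic volatiles, then two 1 N NaOH traps to retain CO₂. Keep them on wet ice.
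3. Start with trap and urine collections at 4, 8, 12, 24, 48 and 72 hours. Rinse the cage at each collection and remove feces daily.
4. Measure triplicate aliquots of each trap by liquid scintillation.
5. At termination, wash and excise dermal sites, and collect tissues and gut contents.
6. Include trap counts in every group's recovery. For dermal absorption, total the excreta, expired label and tissues, and tabulate dose-site skin, unabsorbed dose and overall recovery separately.

Removing traps later requires a few trapped mice at the intended route, lowest dose and full duration, showing near-complete recovery and negligible trapped label relative to absorbed dose. Oral results cannot clear the dermal group. For this transfer, fit traps to all three groups from the moment of dosing.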